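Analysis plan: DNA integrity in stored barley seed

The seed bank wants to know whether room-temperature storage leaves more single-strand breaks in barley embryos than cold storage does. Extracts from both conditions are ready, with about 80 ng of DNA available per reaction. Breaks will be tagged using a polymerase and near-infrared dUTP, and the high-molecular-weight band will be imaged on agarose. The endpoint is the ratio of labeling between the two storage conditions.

Purify all stopped labeling reactions, controls included, on P30 gel-filtration spin columns before electrophoresis. Separation on the gel is insufficient because the nucleotide stock can contain fluorescent impurities that travel alongside genomic DNA. The band then reports true signal plus background, which exaggerates labeling and makes the storage conditions look more alike. A standard curve simply converts that background into apparent incorporation.

1. Label with CF680R-dUTP. It gives roughly an order of magnitude more signal than Atto680-dUTP and suits inputs below 100 ng, whereas Atto680-dUTP suits 100–500 ng. Expect CF680R to need purification routinely and Atto680 to need it in some batches.

2. Include one reaction without DNA and one without polymerase, both at full dye concentration. The first exposes comigrating impurities, and the second also detects material that sticks to DNA.

3. Stop the reactions and reserve part of each control unpurified. Put everything else through the columns and collect the DNA in the flow-through.

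4. For each dye batch, run purified and unpurified controls beside the samples. Purify again unless the cleaned controls are almost empty at the genomic position. Evidence for these impurities is limited to these two dyes on agarose, so repeat this check after any change of dye, supplier, or gel system. Omit columns only when unpurified controls are negligible against the faintest sample.

5. Determine DNA mass after purification, since losses differ between tubes. With dye standards in the gel, compute dye per microgram as (sample intensity − no-polymerase intensity) / (calibration slope × micrograms of DNA in the band).

6. Confirm a linear response by blending heavily nicked and cold-stored DNA in several proportions, always totaling 80 ng.

7. Express warm storage relative to cold storage. Absolute break counts would require DNA of known nick density, because the polymerase can add multiple labels per break. Any sample intensities obtained without purification will be remeasured or listed as upper bounds.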